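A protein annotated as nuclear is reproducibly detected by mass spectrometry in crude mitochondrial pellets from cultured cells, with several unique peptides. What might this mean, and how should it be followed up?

The likeliest explanation is carryover, since crude pellets contain nuclear fragments, ER and other material just as reproducibly as mitochondria. A real mitochondrial pool is also plausible, because annotations are incomplete and many proteins have two locations.

Check your existing data first. If histones and lamins are abundant, suspect contamination. Then compare whole-cell, crude and Percoll-purified or immunocaptured mitochondria. A true resident should enrich alongside mitochondrial markers while nuclear and ER markers fall. Loss after nuclease treatment points to chromatin carryover.

If it copurifies, use proteinase K with and without swelling or detergent, alongside TOM20, TIM23 and HSP60, to locate it. Confirm by imaging with a knockout-validated antibody or an endogenous C-terminal tag, since an N-terminal tag can block import.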